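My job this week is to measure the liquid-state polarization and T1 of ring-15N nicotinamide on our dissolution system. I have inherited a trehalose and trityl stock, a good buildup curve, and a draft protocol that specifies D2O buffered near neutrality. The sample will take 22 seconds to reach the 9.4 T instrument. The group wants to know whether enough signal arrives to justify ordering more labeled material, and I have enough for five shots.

The solvent will decide this, so I should fix it before spending a shot. Neutrality looks comfortable beside a pKa of 3.35, yet the ring nitrogen probably has a T1 of just two or three seconds between the magnets. After 22 seconds I would have well under a thousandth left, and deuterating the water would not prevent that.

I will use normal water with 40 mM Tris, 0.2 g/L EDTA and around 0.15 M NaOH, brought to pH 13. A blank dissolution will tell me whether the output is at pH 12–13. Going that high matters because pH 8–9 gives a noticeably shorter lifetime. D2O tends to cost signal and lifetime in base, and I can do without a magnetic carrier or protective additive.

The stock stays free of base to avoid hydrolysis. I will acquire the alkaline sample directly and correct for flip angle α and repetition time TR using 1/T1 = 1/T1obs + ln(cos α)/TR.

Support for this is limited and other groups' findings differ, so one shot goes to a neutral control.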